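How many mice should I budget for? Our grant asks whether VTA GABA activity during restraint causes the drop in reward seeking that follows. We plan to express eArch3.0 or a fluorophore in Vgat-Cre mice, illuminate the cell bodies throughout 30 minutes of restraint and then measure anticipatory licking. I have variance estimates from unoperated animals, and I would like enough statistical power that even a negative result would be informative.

Switch to eNpHR3.0 at about 10 mW before budgeting. It can suppress these neurons for 30 minutes, whereas Arch, despite its large currents, can lose effect within one. Extra mice cannot make a negative result informative if inhibition has lapsed. Experience across labs is mixed, so include an optrode pilot. Divide illuminated firing by firing during unlit restraint, over seconds initially and then minute by minute, and confirm that the ratio stays low. Check for rebound afterward too. Then calculate group size from your licking variance and the smallest rescue worth detecting.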